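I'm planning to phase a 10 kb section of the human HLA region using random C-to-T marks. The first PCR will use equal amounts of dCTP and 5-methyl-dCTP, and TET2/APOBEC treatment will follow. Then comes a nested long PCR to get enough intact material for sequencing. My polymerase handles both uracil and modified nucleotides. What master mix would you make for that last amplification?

Make it with 5-methyl-dCTP again. Although the marks are already set, converted templates of this size amplify badly or fail with plain dNTPs, and amplify efficiently with the methylated nucleotide present. Nobody knows why, and the evidence is an incidental observation at a single locus, so test yours first. Run two portions of one converted sample, with and without it, holding total cytosine nucleotide, magnesium and cycling constant. Your 1:1 ratio is a reasonable first attempt, though it isn't established for this stage. Keep the additive if you get more 10 kb product on the gel, and otherwise leave it out.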